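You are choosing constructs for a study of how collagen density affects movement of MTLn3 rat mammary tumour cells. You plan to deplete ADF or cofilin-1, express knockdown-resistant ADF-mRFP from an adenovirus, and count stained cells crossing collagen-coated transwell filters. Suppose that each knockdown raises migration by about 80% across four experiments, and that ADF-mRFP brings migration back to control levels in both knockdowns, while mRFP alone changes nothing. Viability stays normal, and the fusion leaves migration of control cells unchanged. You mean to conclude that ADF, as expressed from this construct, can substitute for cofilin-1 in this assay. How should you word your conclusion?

The result carrying your claim is the rescue of cofilin-1-depleted cells, so the first thing to consider is whether migration could fall for an unrelated reason. Adenoviral infection or the fluorescent tag might slow cells, but mRFP alone changes nothing. Dying cells would also lower the count beneath the filter, but viability is normal.

A more serious possibility is that extra ADF simply brakes movement, cancelling the increase without replacing anything. You would then expect it to slow control cells too, and it does not. Its return of both knockdowns to control levels fits restoration of a shared activity. An off-target explanation is also strained, since the resistant construct rescues the ADF knockdown, and an unrelated effect of the cofilin-1 reagent would have to be reversed by a close relative of its intended target.

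Adenoviral expression may well exceed the normal amount of ADF, and the tag could alter its potency. That would matter if you claimed that the two proteins are equivalent molecule for molecule, or that native ADF normally compensates for lost cofilin-1. Your phrase “as expressed from this construct” makes neither claim. Similarly, a transwell count combines attachment, movement and passage through pores, so equal counts need not mean identical actin dynamics or behaviour at every collagen density. “In this assay” already sets that boundary, and an effect of about 80% across four experiments gives you a substantial phenotype to rescue.

You can keep your conclusion with good confidence. Write: “Adenovirally expressed ADF-mRFP restored the increased migration of ADF-depleted and cofilin-1-depleted MTLn3 cells to control levels, indicating that ADF, as expressed from this construct, can substitute for cofilin-1 in this collagen-coated transwell assay.”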